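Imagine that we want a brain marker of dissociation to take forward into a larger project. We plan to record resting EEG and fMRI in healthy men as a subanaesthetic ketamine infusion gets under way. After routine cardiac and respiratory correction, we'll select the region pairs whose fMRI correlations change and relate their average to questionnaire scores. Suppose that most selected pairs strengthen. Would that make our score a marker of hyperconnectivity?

You haven't earned that name yet. In this kind of recording, physiological correction leaves mainly increases. Clean the same data with independent component analysis, or ICA, and decreases dominate a far larger set of changes. So the pairs you select, and the story you attach to them, rest on a processing choice. ICA probably suppresses artefacts brought on by ketamine, though it may sacrifice neural signal as well.

Before touching the questionnaires, run the drug contrast three times, always with 24 motion terms and a 0.01 hertz high-pass. Start with your routine correction. Next, add the ICA components that a classifier calls noise. Finally, replace each with a phase-randomised copy correlating below 0.1 with it.

Look at the balance of significant ups and downs. Do the copies move it just as ICA does? Suspect nonspecific signal loss. Does only ICA move it? Then the removed content matters.

Build your score under all three. If their directions conflict, drop the word hyperconnectivity, show every version, and tell your readers that the direction depends on cleaning.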